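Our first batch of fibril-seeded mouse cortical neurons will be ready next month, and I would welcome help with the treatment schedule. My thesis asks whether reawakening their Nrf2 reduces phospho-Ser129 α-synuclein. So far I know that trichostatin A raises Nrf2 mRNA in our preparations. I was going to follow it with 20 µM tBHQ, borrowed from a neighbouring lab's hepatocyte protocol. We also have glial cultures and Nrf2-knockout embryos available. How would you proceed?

Pick your activator first, by comparing how much each candidate stresses neurons at the same level of Nrf2 activation. tBHQ begins harming cortical neurons at about half your proposed dose. It can switch on Nrf2 targets after trichostatin A yet leave α-synuclein undiminished, perhaps because the oxidative stress it causes works against you.

While you wait, set up astrocytes and astrocyte-free neurons separately. Treat each for 8 hours with 5, 50 or 250 nM CDDO-TFEA, or with 1, 10 or 50 µM tBHQ. Pair the doses by astrocyte Srxn1 induction, because untreated neurons have too little Nrf2 to respond. Then reject any dose that induces neuronal Jun or reduces survival over 24–48 hours. CDDO-TFEA at 250 nM will probably pass while equalling the highest tBHQ dose, but check it yourself.

For the seeded batch, follow 8 hours of 1 µM trichostatin A with 24 hours of your chosen compound, and verify Hmox1 and Nqo1 induction. Include vehicle, each drug alone and the knockouts. Phospho-Ser129 should decline only in wild-type neurons receiving both drugs.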